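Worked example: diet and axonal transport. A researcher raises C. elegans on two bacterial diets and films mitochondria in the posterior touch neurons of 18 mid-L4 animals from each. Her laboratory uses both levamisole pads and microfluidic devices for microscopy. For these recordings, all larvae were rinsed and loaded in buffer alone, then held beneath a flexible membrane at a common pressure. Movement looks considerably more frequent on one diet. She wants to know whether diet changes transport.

Transport data arise when a worm is held still long enough for a camera to distinguish traveling mitochondria from stationary ones. The counts therefore reflect both the animal's biology and the way it was held. This causes trouble when one group receives a paralytic and another does not, or when treated animals supply a baseline. In these neurons, 3 mM levamisole roughly doubles the moving fraction yet reduces anterograde speed. The evidence is limited, and users of the drug can check it by imaging with and without it in one device.

Here, both diet groups were loaded in buffer alone and restrained identically. There is no drug effect to separate out, so the ordinary comparison is appropriate.

First, score the same axonal region over the same duration in every animal, preferably without knowing its diet.

Second, apply one definition of movement. At three frames per second, a displacement of at least 0.6 μm across five frames is workable. Verify that stationary mitochondria jitter by less than this, and that the small, dim moving ones show up equally well on both diets.

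Third, divide each animal's moving count by its total to obtain the moving fraction. Obtain flux per hour per 100 μm by multiplying the moving count by 100 and dividing by the product of hours filmed and micrometers observed. Give flux and speed for each direction.

Fourth, compare the diets with the animal as the unit of replication. A two-sample t-test suits the fractions, with correction if several measures are tested. Report confidence intervals, especially for flux, which tends to be noisy.

A clear difference can then be read as an effect of diet on mitochondrial transport in restrained larvae.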